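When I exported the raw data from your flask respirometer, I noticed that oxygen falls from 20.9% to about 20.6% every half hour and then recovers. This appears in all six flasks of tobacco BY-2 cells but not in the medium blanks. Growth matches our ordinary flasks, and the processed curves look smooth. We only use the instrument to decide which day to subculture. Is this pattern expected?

Yes, that's exactly how the instrument measures respiration. Every half hour it stops the airflow briefly, the cells draw down the oxygen in the headspace, and the software turns the slope into one point on your processed curve. The air then comes back on and the reading recovers. Your blanks stay flat because nothing in them consumes oxygen.

A dip from 20.9% to 20.6% is far too small to bother BY-2 cells, as the matching growth in your ordinary flasks confirms. Expect the dips to deepen as the culture grows and become shallower when the sugar runs out. There's nothing to change.

Carry on using the processed curves to choose the day. Subculturing at the same point each time, such as around the respiration peak, will help keep your inoculum consistent.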